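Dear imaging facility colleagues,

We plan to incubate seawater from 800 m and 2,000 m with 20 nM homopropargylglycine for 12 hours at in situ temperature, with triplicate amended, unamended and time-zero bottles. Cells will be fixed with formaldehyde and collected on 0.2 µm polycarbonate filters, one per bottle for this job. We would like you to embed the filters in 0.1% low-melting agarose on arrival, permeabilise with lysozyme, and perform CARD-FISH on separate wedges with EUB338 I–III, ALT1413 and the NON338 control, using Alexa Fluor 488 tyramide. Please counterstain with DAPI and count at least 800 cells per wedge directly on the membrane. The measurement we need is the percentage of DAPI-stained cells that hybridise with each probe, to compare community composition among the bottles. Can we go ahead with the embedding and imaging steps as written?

The measurement you need is the fraction of DAPI-stained cells carrying a probe signal, so I am mainly asking whether anything in the preparation would lose cells, hide them or light up the wrong ones.

The homopropargylglycine made me pause, because detecting it requires a click reaction, and that would raise questions about reagent order and a second fluorescence channel. But you have asked only for community composition. Without that reaction, the incorporated amino acid is not fluorescent and should not interfere with hybridisation. Any effect of the amendment on the community should appear against the unamended bottles, while the time-zero bottles will reveal changes caused by confinement.

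Cell loss during permeabilisation and washing is a real risk, and the agarose is there to limit it. At 0.1%, it should hold cells in place while admitting lysozyme and the enzyme-labelled probes. Since we are counting directly on the membrane, there is no later transfer for the embedding to obstruct. One filter per bottle is enough for three wedges, and your replication comes from the separate bottles.

Deep-water cells often contain few ribosomes, but tyramide amplification is well suited to that problem, and Alexa Fluor 488 separates cleanly from DAPI. Nonspecific binding or residual peroxidase activity should show up on the NON338 wedge. I expect the EUB338 percentage to fall well short of 100, partly because archaea can be plentiful at these depths. That does not undermine the result, since you have defined it as a share of all DAPI-stained cells.

Finally, counting 800 cells gives a sampling standard error of about one percentage point for a group making up a tenth of the community, and less than two points at any abundance. A very rare ALT1413 population would be estimated more roughly, but a substantial shift among bottles should be clear.

I am confident that these steps suit the comparison you describe. Yes, please go ahead with the embedding and imaging as written.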